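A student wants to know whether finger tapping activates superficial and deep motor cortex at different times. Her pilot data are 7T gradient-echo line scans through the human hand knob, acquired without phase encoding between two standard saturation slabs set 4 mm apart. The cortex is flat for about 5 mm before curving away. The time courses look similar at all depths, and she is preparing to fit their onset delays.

**Would equal delays show that the layers respond together?**

They would not yet. Soft slab edges can leave a much wider line, mixing depths where the cortex curves.

**What should she measure first?**

She should measure line width on phase-encoded images with functional timing. Starting at +4 mm or slightly above, she should reduce the gap, overlapping the slabs only while enough centre signal remains. Scanners differ in whether they need overlap.

**What does her comparison require?**

Standard slabs realistically give 6–9 mm, and further narrowing sacrifices signal. Reaching about 4 mm calls for thin, sharp inner bands plus thick outer bands.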